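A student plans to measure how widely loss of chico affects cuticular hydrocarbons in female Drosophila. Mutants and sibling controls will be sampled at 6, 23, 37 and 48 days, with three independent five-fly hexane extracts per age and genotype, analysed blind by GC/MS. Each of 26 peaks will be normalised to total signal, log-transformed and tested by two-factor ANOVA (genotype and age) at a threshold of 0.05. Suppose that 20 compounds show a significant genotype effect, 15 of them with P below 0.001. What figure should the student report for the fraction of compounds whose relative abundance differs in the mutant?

With 26 separate tests, the first consideration is how many positives chance could supply. If the mutation affected nothing, a threshold of 0.05 would give about 1.3 on average, against the 20 observed. Correlation among peaks can make chance positives cluster, but it cannot plausibly explain 15 values below 0.001. All 15 pass even the Bonferroni threshold of about 0.0019, which holds regardless of correlation. The other five are less secure individually, but if only six to eleven compounds are truly unaffected, the expected number of false positives is only about 0.3 to 0.6. Multiple testing might therefore alter the count by a compound or so, and a few small real effects may equally have been missed.

The second consideration is normalisation to total signal. A large change in one abundant hydrocarbon shifts the shares of all the others, so 20 altered shares need not mean 20 independently regulated compounds. This could matter considerably for a claim about absolute amounts or biosynthesis. The quantity requested, however, is relative abundance, and a share that moves for this reason has really changed. Normalisation also largely removes the overall difference in signal expected from the small bodies of chico mutants.

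The student should report that 20 of the 26 measured compounds, or about 77%, differed in relative abundance at an unadjusted P below 0.05, adding that 15 of 26, or 58%, had P below 0.001 and survive Bonferroni correction. These are genotype effects averaged across the four ages, and they support the conclusion that loss of chico broadly changes the female hydrocarbon profile.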